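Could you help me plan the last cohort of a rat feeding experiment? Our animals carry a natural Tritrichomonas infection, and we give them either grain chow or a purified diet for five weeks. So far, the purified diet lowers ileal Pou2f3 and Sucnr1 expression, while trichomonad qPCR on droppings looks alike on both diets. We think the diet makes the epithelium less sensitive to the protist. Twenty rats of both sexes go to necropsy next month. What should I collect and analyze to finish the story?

The usual approach is to take matching fecal counts as proof of matching colonization, but shedding can hold steady while the cecal population shrinks. Your rats may simply have fewer protists stimulating the epithelium. Cecal burden tracks tuft transcripts better in mice, though that evidence is limited and correlational, so check it in your rats.

1. Take cecal contents, droppings and distal ileum from every animal, adding protist-free controls on both diets.
2. Extract DNA from about 150 mg of contents or droppings. Bead-beat, heat at 95°C for five minutes, and bead-beat again.
3. Run ribosomal DNA qPCR against purified amplicon diluted from 10⁷ copies downward, and report copies per gram.
4. Plot each transcript against cecal and fecal copies separately, then fit expression against cecal burden, diet and sex.

If both diets fall along one cecal line, fewer protists could explain the result. Pursue reduced sensitivity if a gap remains at comparable burdens. Avoid substituting ileal contents, where qPCR is erratic, or cecal succinate, which can stay high as the response weakens.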